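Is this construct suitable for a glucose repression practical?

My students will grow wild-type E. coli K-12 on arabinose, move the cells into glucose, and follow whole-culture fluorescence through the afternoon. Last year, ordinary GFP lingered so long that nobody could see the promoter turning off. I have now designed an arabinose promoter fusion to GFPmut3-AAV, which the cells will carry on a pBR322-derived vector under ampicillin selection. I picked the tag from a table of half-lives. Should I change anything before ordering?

Best answer: Order it as designed.

Those tables become misleading when a reporter sits in the chromosome as a single copy. So little protein is made there that AAV can remove all detectable fluorescence, even with a strong promoter, and ASV is the better starting tag. They also understate how strongly tags affect mNeonGreen.

Your pBR322 derivative is multicopy, however, and it encodes GFP. That is the kind of construct most published half-lives describe, so AAV is a reasonable balance of brightness and speed. Switching to ASV would just keep your students waiting longer for the decline.

Labs do not all get the same behavior from these tags, so rehearse before the class. Grow the new strain beside nonfluorescent cells and a matching untagged construct. Add chloramphenicol and spectinomycin, assuming your cells are sensitive, and take readings at ten-minute intervals for three hours. After correcting for background and optical density, the half-life is the time at which tagged signal divided by untagged signal reaches half its starting value. Then run the glucose switch once yourself.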